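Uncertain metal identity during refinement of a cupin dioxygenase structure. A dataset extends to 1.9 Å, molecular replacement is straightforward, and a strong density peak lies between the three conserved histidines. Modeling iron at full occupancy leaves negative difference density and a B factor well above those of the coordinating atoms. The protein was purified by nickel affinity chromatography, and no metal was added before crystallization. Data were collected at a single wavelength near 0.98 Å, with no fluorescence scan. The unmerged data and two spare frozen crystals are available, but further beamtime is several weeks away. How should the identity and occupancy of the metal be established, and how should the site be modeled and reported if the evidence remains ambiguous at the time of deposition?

My best bet is a partly occupied site, possibly containing a mixture of iron, nickel and zinc. Fully occupied nickel or zinc would give positive difference density when modeled as iron, so swapping elements alone won't fix this. The present data cannot establish identity.

1. Reprocess with Friedel mates separate and calculate an anomalous difference map. At 0.98 Å, f″ is roughly 1.5 electrons for iron, 1.9 for nickel and 2.5 for zinc, so a peak supports a metal without distinguishing them. Compare early and late images for radiation damage.

2. Reset the metal B factor to that of its ligands and refine occupancy from several starting values, then release B. The two are correlated, so treat occupancy as approximate. Complete the coordinating waters, use loose distance restraints and run CheckMyMetal, although geometry will not reliably separate iron from nickel.

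3. Measure iron, nickel and zinc by ICP-MS on the same protein batch, with a buffer blank. This is the most useful evidence available before beamtime, though it describes the bulk protein rather than the crystallized site.

4. Save both crystals and ask about rapid-access mail-in time. Record an X-ray fluorescence spectrum, then collect low-dose data above and below the iron edge (7.11 keV) and nickel edge (8.33 keV), adding zinc (9.66 keV) if detected. A sharp drop in the site's anomalous peak below an edge identifies that element. Iron still scatters anomalously at the nickel edge, so the paired comparison matters. Sulfur peaks provide an internal reference for estimating occupancy.

If it remains ambiguous, deposit the best-supported metal at refined occupancy, defaulting to iron if it is the known cofactor and nothing contradicts it. Avoid a mixed model without supporting measurements. State in the deposition and paper that the assignment is provisional, and report the nickel purification, occupancy, B factors, distances and anomalous peak height. You can revise the entry after the edge experiment.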